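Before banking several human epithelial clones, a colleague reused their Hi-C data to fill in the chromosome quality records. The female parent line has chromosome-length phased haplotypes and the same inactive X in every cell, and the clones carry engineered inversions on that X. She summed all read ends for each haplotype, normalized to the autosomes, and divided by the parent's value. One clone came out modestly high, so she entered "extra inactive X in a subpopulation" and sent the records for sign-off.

Hi-C counts recovered contacts, and an inactive X (Xi) can yield more within-chromosome contacts per copy than an active X (Xa). Her totals include those cis pairs, so they cannot establish a gain. Autosomal scaling leaves an X-specific bias untouched, and dividing by the parent works only if both lines share the same bias. An inversion that alters folding may increase it. The entry should wait until she has recalculated each library from trans pairs alone.

1. Start with deduplicated pairs whose ends both have mapping quality of at least 30. Retain those linking different chromosomes, and remove any linking the two Xs.
2. Assign each end a haplotype from the variants it covers. A mate on another chromosome cannot supply that information.
3. Tally ends by chromosome and haplotype. Label the Xi haplotype I and the Xa haplotype A, and label autosomes by the matching parent. If parental origin is unknown, use fixed arbitrary autosomal labels, recognizing that these cannot correct a parent-specific mapping bias.
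4. Examine I/A for every autosome and omit clear outliers. The parent line may itself be aneuploid.
5. Compute Xi/Xa = [I(X)/A(X)] / [ΣI/ΣA], with sums over the retained autosomes.
6. Normalize each autosome likewise and use their spread to judge the X. Expect about 1 for balance, 2 for an added Xi, 0.5 for an added Xa and 0 for a lost Xi. Mixtures fall in between.
7. Repeat with all pairs, cis pairs, and cis pairs spanning at least 20 kb. A surplus that vanishes in trans suggests a contact artifact.

This approach rests on limited mouse DNase Hi-C evidence, and the mechanism is unproven. Trans counts might also respond to compaction or nuclear position, and might miss rare abnormal cells. For these human clones, she should check allelic ratios in genomic DNA, obtain absolute counts by karyotyping, and verify inactivation with XIST RNA FISH.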